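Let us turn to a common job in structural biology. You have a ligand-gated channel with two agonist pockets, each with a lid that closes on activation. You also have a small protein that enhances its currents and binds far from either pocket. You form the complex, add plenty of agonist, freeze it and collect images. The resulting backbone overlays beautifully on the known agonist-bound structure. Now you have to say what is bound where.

Think about what the receptor experienced. It met the potentiator first, and a potentiator favors the agonist-bound shape. By leaning on one end of a subunit, it may close the lid that subunit carries somewhere else. The agonist then arrives at a shut door. If you count ligands from concentration alone, you can be wrong by an entire site.

Two habits matter most. First, choose your mixing order and write down the times. If you want full occupancy, give the agonist a head start. If you want mechanism, make the reverse sample too.

Second, find every subunit the binder touches, including the slightest contact, and ask which pocket gets its lid from that subunit. When the binder went in first, that is the pocket you predict may be closed and vacant.

Third, test the prediction in a map refined without symmetry, since averaging would blend full and empty sites. Bring no ligands over from a template. Display strong agonist density in the uncontacted pocket, then move to the contacted one without changing the contour. Make sure its side chains are equally well defined.

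Fourth, treat shape as a separate question. Measure tilt and lid closure against agonist-bound and antagonist-bound references, which a silent binder can help you obtain. Your beautiful overlay belongs here, and it cannot count ligands.

Fifth, compare your two samples. A closed pocket that is vacant only when the binder led points to kinetic exclusion. Vacancy in both sends you toward competition, negative cooperativity or poor resolution.

Sixth, measure binding and washout. Remember that agonist can strengthen the binder's grip and still be missing from a site on your grid, and that a remote potentiator need not slow current decay.

I should stress that the evidence is narrow, entry rates are unmeasured, and blank density can conceal low occupancy. Expect less risk with silent binders, fast dissociation or incubation to equilibrium, and test the idea on your own receptor.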